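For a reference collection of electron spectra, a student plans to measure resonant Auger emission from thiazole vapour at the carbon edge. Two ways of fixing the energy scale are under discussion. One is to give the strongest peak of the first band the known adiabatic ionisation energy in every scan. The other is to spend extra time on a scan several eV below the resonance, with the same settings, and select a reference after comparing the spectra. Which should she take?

Overlay the resonant and below-resonance spectra before selecting a peak, as the second option proposes. The reason follows from how a band forms.

Each ionic level v gives a line at KE = hν − BE_v. Its binding energy is fixed, but its intensity depends on the ionisation route. The strongest line can therefore change identity. If it lies ε above the origin in binding energy, the first option makes all kinetic energies too high by ε.

In pyrrole at the carbon edge, the first band's origin becomes unidentifiable while the second band changes much less. For thiazole this is a risk to test, and the steadiest band may be a different one.

Plot each scan against calibrated hν minus measured KE, without aligning features. An origin that remains securely identifiable is still the reference. If it is lost, first try the prominent peak of the least changed band, requiring it to stay measurable and fixed within your tolerance. Its direct binding energy and measured kinetic energy then give the correction to add, Δ = (hν − BE_ref) − KE_ref.

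Take the extra scan, and calibrate from that scan itself if no band proves stable.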